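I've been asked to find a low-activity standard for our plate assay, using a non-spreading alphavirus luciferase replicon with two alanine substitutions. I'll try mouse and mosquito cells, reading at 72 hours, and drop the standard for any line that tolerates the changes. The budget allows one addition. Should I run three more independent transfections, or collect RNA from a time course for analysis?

What bothers me is that a deliberately weakened genome has to reproduce before I measure it. Anything in the pool that lacks the weakness gains ground with every round. Yeast cells marked by a jump of the mobile element Ty1 become scarcer during regrowth although the mark is inherited, probably because unmarked cells grow faster.

My equivalent of the unmarked cell is an RNA with the original residues restored. It would raise the luciferase reading, and I'd record that the line tolerates a mutation that actually hurts there. Extra transfections could agree beautifully, because the same selection can recur.

So I'll take the RNA. Wildtype can supplant a double-alanine replicon in two or three days in one host while the mutant persists in another, although both need the residues. I'll keep some input, sample at 4, 12, 24, 48 and 72 hours, remove template DNA, and sequence across both codons wherever there is signal. If wildtype peaks climb, I'll log reversion and keep those readings out of the calibration.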